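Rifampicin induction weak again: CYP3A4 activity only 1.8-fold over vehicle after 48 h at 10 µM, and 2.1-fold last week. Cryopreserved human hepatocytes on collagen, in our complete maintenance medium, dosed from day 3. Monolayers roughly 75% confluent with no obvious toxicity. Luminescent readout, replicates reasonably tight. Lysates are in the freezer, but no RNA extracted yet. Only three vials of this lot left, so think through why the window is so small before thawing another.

My first suspect is a high vehicle baseline, since dexamethasone in our complete medium could already be raising CYP3A4. Before thawing, I'll check:

1. The recipe and raw counts. Strong vehicle signal with dexamethasone well above 100 nM would justify cutting back.
2. The readout. Unsubtracted background compresses ratios, so I'll recalculate against cell-free blanks and confirm the substrate is luciferin-IPA.
3. CYP3A4 mRNA in the lysates. Strong induction points to the activity assay or timing, while weak induction implicates the culture, rifampicin stock or donor.

Then I'll use one vial, seeded to confluence because 75% is marginal, comparing current medium with 100 nM dexamethasone or less. Each gets vehicle or fresh rifampicin daily for 72 h. If both stay near twofold, I'll change lots.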